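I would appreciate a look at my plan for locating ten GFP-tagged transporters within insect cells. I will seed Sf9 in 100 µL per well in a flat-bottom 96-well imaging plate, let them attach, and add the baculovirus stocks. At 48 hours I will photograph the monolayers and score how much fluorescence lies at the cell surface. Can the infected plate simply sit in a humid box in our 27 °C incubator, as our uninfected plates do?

People usually carry conditions over from healthy cells to infected ones, and that can fail when the culture has to stay in suspension. Sf9 swell after infection, and in 2-mL, round-well, U-bottom blocks they can settle, as Hi5 can, below 1,200 rpm on a 3-mm orbit. For those blocks I would tell you to use 1,200 rpm throughout, however well healthy Sf9 grew at a lower speed.

Your cells will be attached to a flat surface under a shallow layer of medium. They are meant to be on the bottom, and Sf9 monolayers are routinely infected and incubated without shaking. There is no suspension to maintain, so your usual conditions are the right ones.

Seed an even, subconfluent layer and allow about an hour for attachment. Add the stocks gently so that you do not dislodge cells, and leave a few wells uninfected to show background fluorescence. Then put the plate in its humid box, leave it stationary at 27 °C, and take your images at 48 hours.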